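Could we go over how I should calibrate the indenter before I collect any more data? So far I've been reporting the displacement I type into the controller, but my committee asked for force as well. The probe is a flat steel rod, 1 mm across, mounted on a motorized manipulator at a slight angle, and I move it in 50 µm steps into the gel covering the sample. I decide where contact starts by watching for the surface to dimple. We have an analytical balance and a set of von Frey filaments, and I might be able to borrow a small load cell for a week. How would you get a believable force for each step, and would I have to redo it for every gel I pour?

I'd use the analytical balance now, then borrow the load cell to check it on real preps. You shouldn't need to calibrate every gel if recipe, thickness and temperature stay fixed. Skip the von Frey filaments, since their buckling forces won't tell you what your rod delivers.

1. Make the rod perpendicular if you can, because a tilted face lands edge first. Otherwise, calibrate at your working angle and report vertical force.
2. Put your usual chamber, with gel and sample, on the balance, with the manipulator supported separately. Keep the gel moist, block drafts and record the evaporation drift.
3. Starting above the surface, advance in 10 µm steps and take contact as the start of the sustained rise in force. Dimpling tends to show late, so note that offset to estimate the error in your old data. If the gel is submerged, subtract a run through liquid alone.
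4. Run your 50 µm steps with the experimental timing, reading at a fixed delay because gels relax. Each milligram is 9.81 µN. Confirm under a microscope that actual travel matches the command.
5. Repeat at three spots on each of three to five separate pours, then plot mean force and its spread against depth.

As a sanity check, a thick 10 kPa gel should give about 0.7 mN, or 70 mg, per step with full contact. Thin layers will read higher.

If pours agree within about 10%, use one curve and spot-check a spare gel each session, recalibrating for a new lot or geometry. If they don't, cast to a fixed height with spacers, or measure each prep after imaging.

The load cell will capture brief peaks that the balance misses. Choose its range from your balance readings and verify it with small weights. Report displacement alongside estimated force at the gel surface, since the gel spreads the load before it reaches your sample.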